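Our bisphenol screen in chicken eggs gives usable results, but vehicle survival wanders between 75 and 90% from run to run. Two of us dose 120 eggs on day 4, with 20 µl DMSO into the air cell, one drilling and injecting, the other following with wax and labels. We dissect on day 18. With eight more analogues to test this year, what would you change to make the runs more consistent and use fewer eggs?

I would first standardise how eggs are handled straight after injection, then cut the DMSO. Some of that wandering may be chance, though: with 20 vehicle eggs and true survival around 82%, results of 75 to 90% are entirely ordinary.

1. Seal each egg and lay it on its side before injecting the next, then incubate horizontally. If eggs queue blunt end up for wax, that wait will vary between runs. The embryo floats just beneath the air cell, so even a few minutes upright may expose it to concentrated DMSO. How much this costs is uncertain, so see whether vehicle survival improves without the queue. Label beforehand so your partner can seal immediately, keep the same person injecting, and use a depth stop. Take out 10 to 12 eggs at a time, each batch back in the incubator within about 10 minutes.

2. Reduce the vehicle. Neat DMSO at 20 µl can be hard on a day 4 embryo, so compare it with 5 and 10 µl once, checking that your top doses stay dissolved. Corn oil is an alternative for analogues that dissolve in it, but changes uptake. Bridge any change with BPA so earlier results remain comparable.

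3. Spread every treatment across batches and shelves, so dosing order and warm spots cannot masquerade as effects.

4. Standardise the eggs. Use one flock, a narrow weight range and under a week of storage at 15 to 18°C. Candle before allocation and dose only live embryos with a well-placed air cell.

5. Share controls. Test two or three analogues per run against one larger vehicle group and one reference dose of BPA. For example, 120 eggs covers two analogues at three doses of 13 eggs, plus 24 vehicle, 10 BPA and 8 untouched. Check those sizes against your endpoint's variance, and remember that sex-specific endpoints halve your effective numbers.

6. Screen in stages. Find the range with five or six eggs at each of three widely spaced doses, and reserve full groups for informative, sublethal doses.

Keep candling on days 6, 10 and 14. Deaths within two days of dosing implicate vehicle or handling, while later losses shared by untouched eggs suggest incubation or egg quality. Before changing anything, plot past vehicle survival against flock age, storage time and dosing order, which may reveal the cause without using another egg.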